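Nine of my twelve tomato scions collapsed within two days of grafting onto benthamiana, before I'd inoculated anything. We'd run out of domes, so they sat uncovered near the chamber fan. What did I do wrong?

They almost certainly dried out. A fresh scion gets hardly any water from the rootstock for the first several days, and the fan would have stripped moisture from the uncovered leaves. Two days is too soon for incompatibility, and tomato can take on benthamiana.

Cover the three survivors now and move them out of the draught. A clear plastic bag held up on stakes, or an upturned storage box, works as well as a dome.

For the next batch:

- Water both partners the day before, and trim each scion to its tip and one or two small leaves.
- Match the stem widths, join the cuts while they are wet, and clip them snugly.
- Mist the inside of the cover and put it on as you finish each graft.
- Hold them at 23 to 25°C, heavily shaded for two or three days and then in dim light.
- Start venting around day five to seven, opening gradually over several days and closing up again if they flag.

Have a look at the failed unions too. Dry, shrivelled tissue fits water loss, a gap means the clip or fit needs improving, and brown mush calls for cleaner blades and a drier union.

Healthy rootstocks can be recut lower and reused today. Hold off inoculating until the scions are growing uncovered, usually after 10 to 14 days.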